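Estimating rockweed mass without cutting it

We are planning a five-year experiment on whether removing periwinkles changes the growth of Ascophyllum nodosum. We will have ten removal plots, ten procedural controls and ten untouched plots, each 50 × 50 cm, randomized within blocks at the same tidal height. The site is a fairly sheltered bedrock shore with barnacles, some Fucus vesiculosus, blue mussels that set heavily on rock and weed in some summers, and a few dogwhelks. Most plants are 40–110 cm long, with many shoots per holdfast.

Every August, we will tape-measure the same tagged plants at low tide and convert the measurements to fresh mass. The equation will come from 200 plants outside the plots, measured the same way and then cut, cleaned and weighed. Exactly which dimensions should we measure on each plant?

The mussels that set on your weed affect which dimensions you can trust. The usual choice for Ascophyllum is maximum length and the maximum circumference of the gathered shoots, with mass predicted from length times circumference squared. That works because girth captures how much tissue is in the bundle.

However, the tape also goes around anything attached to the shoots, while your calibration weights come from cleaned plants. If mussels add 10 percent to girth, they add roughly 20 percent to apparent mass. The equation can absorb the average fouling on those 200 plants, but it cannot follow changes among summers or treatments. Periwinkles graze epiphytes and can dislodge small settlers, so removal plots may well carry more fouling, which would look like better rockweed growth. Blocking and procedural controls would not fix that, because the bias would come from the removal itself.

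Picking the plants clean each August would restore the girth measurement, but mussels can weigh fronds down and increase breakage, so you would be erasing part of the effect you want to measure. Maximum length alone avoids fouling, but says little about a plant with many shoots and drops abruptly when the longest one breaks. So what could you still measure in the worst mussel summer without altering the plant? Mussels attach by byssus threads, and a heavy set is likely to tie neighbouring shoots together. Gathering a clean bundle or tracing each shoot would then mean pulling them apart, at the risk of breaking off the very tissue you want to follow.

Just above the holdfast, the shoots already lie together. Girth there reflects their number and thickness, and you can take it with the tangled canopy left alone. It will probably predict mass less closely because it misses the branching higher up, but that scatter is a better price to pay than damage or a bias that follows your treatment.

I would measure length from the holdfast to the longest tip, and circumference around all shoots at a fixed height of 2 to 3 cm above the holdfast. Fit log cleaned mass against the log of their product in your 200 plants. Keep tape tension constant, and note any mussels lying under the tape.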